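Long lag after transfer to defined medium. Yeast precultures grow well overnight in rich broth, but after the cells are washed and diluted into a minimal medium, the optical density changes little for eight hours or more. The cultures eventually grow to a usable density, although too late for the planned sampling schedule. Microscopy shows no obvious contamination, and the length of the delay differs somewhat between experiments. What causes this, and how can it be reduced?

The most likely cause is the abrupt shift from rich to minimal medium. In rich broth, yeast import amino acids and vitamins and repress the pathways that make them, so they must build those enzymes before growing again. An overnight culture has also often exhausted its glucose, and differences in how long it has been starved would explain the variable delay.

The best fix is a second preculture in the same minimal medium as the experiment. Grow a rich starter during the day, then dilute it into minimal medium so that it is still exponential the next morning, at an OD600 of about 0.5 to 1.5. Setting up three dilutions, such as 1:100, 1:300 and 1:1,000, makes it likely that one will be ready on time. Transfer this directly into prewarmed medium at OD 0.1 to 0.2, with no wash needed. The lag should usually fall to an hour or two.

Handling and inoculum size can add to the delay. Cold washes and time spent in water stress the cells, so any necessary wash should be brief, using warm medium and about 3,000 g for three to five minutes. A very low starting OD can also make normal growth look flat, which becomes clear when the readings are plotted on a log scale.

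To separate the causes, compare washed overnight cells, washed exponential cells from rich broth, and washed and unwashed exponential cells from minimal medium, all at the same starting OD. These show the effects of culture age, adaptation and washing in one day. If even adapted cells grow slowly, check the pH, vitamin stocks and any auxotrophic requirements.

If the experiment requires a direct transfer from rich broth, use exponential cells of a fixed age, measure the lag once, and time the inoculation around it. Adding 0.1% casamino acids can also ease the transition, provided the medium need not be strictly defined and plasmid selection is unaffected.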